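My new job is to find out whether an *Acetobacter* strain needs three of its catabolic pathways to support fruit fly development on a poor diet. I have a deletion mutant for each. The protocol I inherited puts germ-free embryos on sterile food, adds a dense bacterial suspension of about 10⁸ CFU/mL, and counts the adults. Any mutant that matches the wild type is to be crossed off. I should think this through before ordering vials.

A match at that density would be too little to cross anything off. In *Aedes aegypti*, *E. coli* lacking fadE or fadH supports development normally at 10⁸ CFU/mL but yields fewer adults at about 10³, even when it multiplies and colonises like its parent. Either the bulk of added cells provides compensating metabolites, or mutants growing up from a few cells accumulate something harmful. My flies could have a similar blind spot, so I want to check.

I'll take one mutant that looks normal at the dense dose and run it beside the wild type at both doses, with equal food and uninoculated vials. I'll plate the suspensions to verify them. My first try will be 10³, stepping up if necessary to the lowest dose at which the wild type reliably gives adults. I'll compare yields within each dose and count viable bacteria in food and larvae. Reduced counts would send me to examine growth or colonisation first. A shortfall only at the low dose, with normal counts, would call for complementation and both doses in future screens.

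None of the three gets crossed off until its low-dose confidence interval also excludes a loss we would care about.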